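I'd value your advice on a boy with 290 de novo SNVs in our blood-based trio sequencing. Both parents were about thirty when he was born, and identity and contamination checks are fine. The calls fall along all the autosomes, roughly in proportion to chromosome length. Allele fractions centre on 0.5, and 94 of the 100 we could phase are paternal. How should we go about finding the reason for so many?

Go ahead with a paternal germline investigation. A high count can be spurious when a deletion in a parent's blood conceals inherited variants, but those calls gather in a single region. Yours span every autosome in proportion to length, so that explanation does not apply.

The paternal share is well above the usual 77%, and the allele fractions fit germline origin. Fit mutational signatures, ask whether the father had chemotherapy before conception, and search his genome for biallelic DNA repair defects. Then see whether the signature matches any exposure or defect you find.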